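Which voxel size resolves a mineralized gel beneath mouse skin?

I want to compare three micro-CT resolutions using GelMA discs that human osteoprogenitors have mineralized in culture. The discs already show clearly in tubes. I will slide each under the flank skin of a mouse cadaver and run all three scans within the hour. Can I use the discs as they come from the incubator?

A CT scan records the mineral present at the moment of scanning, and yours will still be there. These gels lose their signal over weeks under the skin of living mice, which is why lasting implants need BMP-2. An hour in a cadaver allows no meaningful dissolution or clearance, and nothing in your test depends on cells continuing to deposit mineral. Use the discs straight from culture, scan each at the three resolutions, and choose the coarsest voxel size that shows the detail you need.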